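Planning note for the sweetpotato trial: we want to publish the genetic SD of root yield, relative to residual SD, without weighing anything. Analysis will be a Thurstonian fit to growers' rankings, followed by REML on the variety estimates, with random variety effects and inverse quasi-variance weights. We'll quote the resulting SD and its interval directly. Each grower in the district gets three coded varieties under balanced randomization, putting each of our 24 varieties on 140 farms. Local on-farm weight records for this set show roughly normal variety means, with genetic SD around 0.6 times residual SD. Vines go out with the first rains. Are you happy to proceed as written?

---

Can rankings recover this ratio at all? I would expect so. A Thurstonian model expresses variety differences in units of residual SD. Farm effects cancel within each ranking. With the residual SD per plot set to one, the genetic SD is the ratio you want.

How might that go wrong? If varieties differed enormously, the rankings would become almost deterministic and the scale would be poorly bounded. At a ratio of 0.6, reversals will be common. I see little risk of a variety winning or losing everywhere.

Could estimation noise swamp the spread instead? There are 24 varieties on 140 farms each, which means 1,120 rankings of three. I estimate a standard error near 0.12 per variety. That gives an error variance near 0.015, against a genetic variance of 0.36. The noise is about 4 percent of the signal, and REML with the quasi-variances as known sampling variances accounts for it.

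Does the two-stage shortcut distort anything? Quasi-variances approximate the uncertainty of contrasts, and they work well in a balanced, well-connected design. Even a modest error in so small a correction would barely move the answer. The weight records also support normal variety effects.

Are growers ranking the same thing a scale measures? Their judgment adds some noise, and the residual also includes variety-by-farm variation. But three root harvests are fairly easy to compare. I expect only mild attenuation, and the result properly describes yield as growers rank it.

What precision is realistic? Having only 24 varieties dominates the uncertainty. An estimate of 0.6 should carry a 95 percent interval of roughly 0.45 to 0.85, which the REML analysis will reflect.

Yes, I am happy with this and fairly confident in it. Proceed as written.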